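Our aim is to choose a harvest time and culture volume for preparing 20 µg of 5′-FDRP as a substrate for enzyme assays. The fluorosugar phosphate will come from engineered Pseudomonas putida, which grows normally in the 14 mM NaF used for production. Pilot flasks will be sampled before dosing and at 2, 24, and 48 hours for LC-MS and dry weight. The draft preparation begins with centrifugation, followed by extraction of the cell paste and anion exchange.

Both decisions will rest on product measured throughout the culture, with the supernatant treated as the likely starting material. Prolonged fluoride exposure can compromise membranes in a culture that grows well, and 5′-FDRP is expected mainly in the liquid despite being charged. Sizing the preparation from cell paste could greatly inflate the volume required while sending most of the product to waste.

At each pilot time, we will quantify supernatant, wash, and cells separately, with standards extending below one micromolar. Pellets will be spiked before extraction, and liquids before analysis. Concentration multiplied by fraction volume and divided by recovery will give each amount, which we will express per liter of culture.

We will harvest when the recoverable amount is highest. If the supernatant dominates, the required liters will equal 20 µg divided by the product of its titer in µg/L and the fractional purification yield. That yield will be measured with spiked spent medium, whose salts may weaken column binding.

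No precise split is established, so we will discard nothing until the pilot confirms it.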